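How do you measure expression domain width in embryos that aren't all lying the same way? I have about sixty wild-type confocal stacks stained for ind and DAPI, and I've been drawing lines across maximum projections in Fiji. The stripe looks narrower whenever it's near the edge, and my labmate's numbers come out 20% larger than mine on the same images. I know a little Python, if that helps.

Measure along the embryo's curved surface in the 3D stack, and report width in nuclei as well as microns. Projections foreshorten the stripe as it curves away from you, so at 60 degrees from face-on it looks half its true width. The 20% disagreement is probably a separate problem of where you each see the edge, which a fixed rule will solve.

In Fiji, check the voxel size, rotate each stack so the anteroposterior axis is horizontal, and use Reslice to get a cross-section at 50% egg length, averaging over about 10 microns. Draw a spline-fitted segmented line through the nuclear layer, wide enough to include the ind signal, and export Plot Profile for both channels. Subtract background from just outside the stripe and take the full width at half maximum. Then count the nuclei between those edges in a few single sections, since counts are less sensitive to shrinkage and flattening.

For sixty stacks, I'd trace by hand, save the ROIs, and automate only the measurement. In Python, smooth each profile over about half a nucleus with scipy.ndimage.gaussian_filter1d, then use scipy.signal.find_peaks and peak_widths with rel_height=0.5. Measure at 40, 50 and 60% egg length and average to one value per embryo.

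Keep to a narrow stage window, such as late cellularization, because the domain changes with age. Exclude embryos where either border runs out of the stack or DAPI fades badly across the stripe. If your immersion and mounting media differ much in refractive index, correct the z spacing too. Should the stacks prove too coarse to reslice, count nuclei across the stripe in the original slices, using only embryos where it faces the objective.

Before doing the whole set, have your labmate and yourself independently measure the same ten. You should agree to within about one nucleus with neither consistently higher, and width should no longer fall toward the embryo's edge.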